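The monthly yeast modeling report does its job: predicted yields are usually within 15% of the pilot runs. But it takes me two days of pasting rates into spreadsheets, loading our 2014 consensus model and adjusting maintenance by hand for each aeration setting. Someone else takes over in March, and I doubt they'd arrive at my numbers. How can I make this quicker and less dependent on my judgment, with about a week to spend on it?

Turn the report into one script and replace the hand tuning with a fixed fitting rule. Keep the 2014 model, since it's accurate enough and revalidating a new one would eat your week.

1. On day one, load the model in COBRApy, or the COBRA Toolbox if your successor uses MATLAB, and reproduce one old report. Write down every judgment call.
2. On day two, read rates directly from the raw exports, with fixed averaging windows and unit conversions. Flag carbon recoveries outside 90 to 110%.
3. On day three, check the model version. If it's Yeast 7, as the date suggests, set the bounds of r_1117 to (0, 0). This unsupported mitochondrial aspartate transport allows a loop that inflates growth at high glucose-to-oxygen ratios, which your tuning may have been offsetting. Then, with both uptakes constrained, fit non-growth maintenance to past runs by least squares, holding growth-associated maintenance fixed. Try one shared value first, and use one per aeration setting only if it predicts clearly better.
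4. On day four, test on several months left out of the fit. If you match your usual 15%, freeze the parameters, model file and software versions.
5. On day five, have a colleague produce the report from a one-page guide without your help. Include a rule for refitting, such as two consecutive months outside 15%.

Before fitting, plot your old maintenance values against aeration. A rise at low aeration would fit that loop, so see whether the block removes the need for it. A smooth curve may already be your rule, and the median at each setting makes a good fallback, though both apply only to the unedited model. Have the script save predictions before reading each month's measured yields, so the comparison stays a real test.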